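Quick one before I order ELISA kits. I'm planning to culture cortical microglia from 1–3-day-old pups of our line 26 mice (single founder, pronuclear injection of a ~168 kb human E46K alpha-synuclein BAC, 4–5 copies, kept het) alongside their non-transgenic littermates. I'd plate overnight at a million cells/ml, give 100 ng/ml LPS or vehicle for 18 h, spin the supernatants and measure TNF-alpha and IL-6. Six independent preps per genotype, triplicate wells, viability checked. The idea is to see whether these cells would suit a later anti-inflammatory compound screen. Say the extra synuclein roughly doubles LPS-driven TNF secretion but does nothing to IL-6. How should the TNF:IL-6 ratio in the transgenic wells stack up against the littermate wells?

If TNF doubles and IL-6 stays put, the ratio doubles. Any difference in cell number between wells largely cancels, since both cytokines come from the same supernatant.

Suppose that prediction failed despite good viability, quiet vehicle wells and consistent preps. One step those checks cannot see is the original integration. Every transgenic pup inherits the founder's insertion site, so a disrupted host gene would travel with the synuclein through all six preps. To shift the ratio, however, the insertion would have to affect one of the relatively few genes that alter TNF and IL-6 unequally, and do so with the other allele intact. A direct hit on either cytokine locus is very improbable, and a dosage-sensitive regulator is only somewhat more likely. Nothing described points to either. A second line or synuclein knockdown would matter for a later mechanistic claim, but need not hold up this experiment.

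The other candidate is the ELISA range. A million microglia per ml can plausibly release nanograms per ml of both cytokines, exceeding many kits' top standards. Saturation would flatten the TNF difference while the standard curve looked perfect. A short dilution series on one stimulated supernatant removes that risk.

The LPS-treated transgenic wells should therefore show a TNF:IL-6 ratio about twice that of the littermate wells. A littermate ratio of 0.5, for example, would become about 1.0. Mouse TNF-alpha and IL-6 kits are the ones to order, and vehicle wells should be left out of the ratio because their readings will probably sit near the detection limit.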